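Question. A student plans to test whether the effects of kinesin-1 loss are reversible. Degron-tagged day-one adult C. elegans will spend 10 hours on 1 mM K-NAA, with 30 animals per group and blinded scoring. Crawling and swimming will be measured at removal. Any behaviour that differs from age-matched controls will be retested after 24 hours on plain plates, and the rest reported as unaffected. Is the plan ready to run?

Model answer. The plan assumes that every consequence of a treatment has appeared by the time it ends. That is unsafe when the measurement is remote from the molecule removed. Function can persist for hours, possibly on material delivered earlier, and a destroyed protein may take days to be replaced. The effective treatment is the whole period of low protein.

In adults, kinesin-1 falls within about 3 hours, crawling slows by 6, and swimming declines at around 14. The student would therefore retest only crawling, find it restored, and declare the effects reversible. Swimming would be listed as unaffected, although by then it would be strongly impaired.

The plan needs revision, because one behaviour can fail during the same washout in which another recovers. Map both onsets under continuous auxin from about 1 to 24 hours, staggering starts so that ages match, and compare each with the pulse length. Measure protein and both behaviours at removal and 24 and 48 hours later, whatever the first result. Classify each behaviour as unaffected, recovering, persistently impaired or delayed in onset. To test reversibility, use the shortest pulse that produces the defect of interest, and do not call a lingering defect permanent while protein remains low.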